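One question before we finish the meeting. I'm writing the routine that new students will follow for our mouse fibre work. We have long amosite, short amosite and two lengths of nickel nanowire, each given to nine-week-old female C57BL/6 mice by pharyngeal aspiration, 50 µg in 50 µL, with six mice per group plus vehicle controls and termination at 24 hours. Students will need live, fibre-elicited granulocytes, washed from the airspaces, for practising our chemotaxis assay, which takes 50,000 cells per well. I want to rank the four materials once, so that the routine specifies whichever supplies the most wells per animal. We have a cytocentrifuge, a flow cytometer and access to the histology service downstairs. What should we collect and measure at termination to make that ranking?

The ranking needs the absolute number of live granulocytes recoverable from each mouse, which points to bronchoalveolar lavage. Histology would include cells in the interstitium and vessels that cannot be washed out, while lavage protein or myeloperoxidase can rise through leakage or cell death. A granulocyte percentage alone could favour a material that yields few cells overall.

The count must also distinguish granulocytes from things that resemble them. Free fibres can register as events in automated counters, and fibre-laden macrophages can shift in light scatter, making scatter gates unreliable. A haemocytometer and stained cytospin largely avoid both problems because cells are identified directly, with nuclear shape separating granulocytes from macrophages. Antibody-based flow cytometry would work, but adds little for this purpose.

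Long fibres might hold some cells in the lung, and equal masses contain different numbers of fibres. Both would matter in a comparison of toxicity, but here the dose is fixed and cells that stay behind supply no wells. Dead cells would inflate the yield, which dye exclusion addresses. Applying overall viability to granulocytes is an approximation, but a reasonable one in fresh lavage with few dead cells. Blood contamination could add circulating granulocytes, though gentle lavage normally contributes very few compared with an elicited response.

The standard approach can therefore be adopted with high confidence. At 24 hours, lavage every mouse, including vehicle controls, identically, for example with three 0.8 mL washes of cold saline. Pool each animal's washes, pellet and resuspend in a known volume, count trypan-blue-excluding nucleated cells, and score about 300 cells on a cytospin. Multiply the total live count by the granulocyte fraction, divide by 50,000, and specify the material with the highest mean wells per mouse. Because the lavage may contain asbestos or nickel, keep processing, including the cytospin, within the existing fibre containment.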